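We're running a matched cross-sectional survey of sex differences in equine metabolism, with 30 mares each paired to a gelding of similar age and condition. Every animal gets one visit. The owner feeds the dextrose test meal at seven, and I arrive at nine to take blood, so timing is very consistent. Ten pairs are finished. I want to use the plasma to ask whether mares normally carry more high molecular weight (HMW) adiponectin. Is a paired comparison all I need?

Each nine o'clock value is the sum of an animal's resting concentration and its response to the dextrose. For HMW adiponectin, that response often adds around 20–50%, although total adiponectin hardly shifts. It also tends to be greater in mares than geldings. You could therefore find a sex difference with perfectly uniform timing even if resting concentrations were identical.

Change the visit so that you arrive before the meal. Have owners remove hay and concentrates at least three hours ahead, and take your adiponectin sample, with baseline insulin and glucose, just before they feed. Keep the nine o'clock draw for insulin and glucose. Then run your paired comparison on the pre-meal concentrations.

Revisit the ten finished pairs for resting blood, or leave them out of this analysis. Individual responses are too uneven for a blanket correction, and adjusting for insulin is unlikely to repair them.

Evidence on the sex effect is limited. You can examine it by assaying both tubes from the remaining animals and comparing the same-day increases within your pairs.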